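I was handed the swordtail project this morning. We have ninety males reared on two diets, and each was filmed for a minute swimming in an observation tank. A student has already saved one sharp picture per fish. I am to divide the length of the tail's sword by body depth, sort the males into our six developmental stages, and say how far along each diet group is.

Those saved pictures are tempting, but a fish can look broadside while its tail swings away from me. I would then see the true sword length multiplied by the cosine of that swing. At 30 degrees I would lose about 13%, with body depth hardly affected. Since tilt only shortens the sword, averaging more fish will still leave my stages too early.

So the main job is going back to the videos. I will step through each, including those whose picture looks fine, and measure where the sword lies squarest to the camera's line of sight.

I do not know how much this matters in our tank. For a random subset, I will stage both the saved picture and the best frame. Within each initial stage, I will report the fraction reassigned and the mean signed shift, bootstrapping fish for an interval. Unstable stages get merged.

If any videos are unreadable, those fish get only early, middle or late labels, with a warning that they are probably scored a little immature.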